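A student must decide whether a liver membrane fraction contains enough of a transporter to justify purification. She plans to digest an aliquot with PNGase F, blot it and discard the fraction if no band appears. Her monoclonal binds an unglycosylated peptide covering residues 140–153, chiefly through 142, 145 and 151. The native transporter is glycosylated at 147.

**Would a blank justify discarding the fraction?** It would not. Digestion changes Asn147 to aspartate inside the epitope, so abundant transporter could become invisible.

**Why isn't the peptide binding reassuring?** That peptide contains asparagine. Neither it nor the contact map tests a new negative charge at 147. This mechanism is plausible, though evidence is limited.

**What should guide her decision?** She should compare untreated, EndoH and PNGase F aliquots, since the first two retain asparagine, and probe a duplicate blot for an epitope far from glycans. Strong transporter signal in those controls supports keeping the fraction.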